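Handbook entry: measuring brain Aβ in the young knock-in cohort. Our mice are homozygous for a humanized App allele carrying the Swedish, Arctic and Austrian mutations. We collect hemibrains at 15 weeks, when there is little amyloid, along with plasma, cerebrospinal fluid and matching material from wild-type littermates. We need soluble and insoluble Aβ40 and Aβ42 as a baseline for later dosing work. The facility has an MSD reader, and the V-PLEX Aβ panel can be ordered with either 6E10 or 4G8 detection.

1. **Order both kits if possible, and 4G8 if you can afford only one.** The Arctic substitution lies within the 4G8 epitope, which makes 6E10 look safer. Yet 4G8 is reportedly more sensitive in brain like ours. A substitution need not abolish binding, and background, epitope accessibility and the peptide forms present also affect sensitivity. In addition, 4G8 reads the littermates' mouse Aβ.

2. **Separate the soluble and insoluble peptide.** Homogenize in Tris-buffered saline, spin at 100,000 g for one hour and save the supernatant. Extract the pellet in 5 M guanidine for three hours.

3. **Start concentrated, because young brain holds little Aβ.** For 4G8, titrate from undiluted soluble extract, guanidine extract at 1:20, plasma at 1:4 and cerebrospinal fluid at about 1:25.

4. **Match guanidine in the standards.** A 1:20 dilution leaves 250 mM, which can affect antibody binding.

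5. **Compare the kits on identical pooled extracts.** Keep the one that quantifies them at the greatest dilution with acceptable linearity and spike recovery, judging Aβ40 and Aβ42 separately. Synthetic peptides alone cannot rank performance in tissue.

6. **Report Aβ42/Aβ40 beside the concentrations.** Even the more sensitive kit may under-read Arctic peptide. A detection factor shared by both peptides cancels in the ratio, and it should cancel in treatment fold changes within homozygotes. It may not cancel in heterozygotes, which contain both mouse and mutant Aβ.

7. **Calibrate with matching synthetic peptides before comparing genotypes.** Otherwise, lower Aβ40 in knock-ins could mean either altered cleavage or weaker binding.

The preference for 4G8 rests on one laboratory's word, and its margin is unknown. It does not mean that 6E10 fails. Repeat step 5 whenever the mutation, age, extraction or platform changes, and do not apply the ranking to blots or staining.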